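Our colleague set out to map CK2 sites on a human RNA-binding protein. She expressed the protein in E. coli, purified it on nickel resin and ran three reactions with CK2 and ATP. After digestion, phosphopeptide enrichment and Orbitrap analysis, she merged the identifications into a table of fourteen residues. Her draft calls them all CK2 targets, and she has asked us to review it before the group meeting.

Most people would first tighten the false discovery rate and drop poorly localised sites. That improves confidence that a residue carries phosphate, but says nothing about whether CK2 put it there. All three reactions contained kinase, so at present the table supports only the word "detected".

Recombinant protein from E. coli may give phosphosites after incubation with ATP alone. Host phosphorylation, contaminating enzymes and carryover are all possible sources. The excess could approach half of a table like this, and merging runs accumulates it. Some laboratories see little of it, so she should find out what her own material does. We recommend the following revision.

1. Repeat the experiment on one protein batch, with at least three CK2 reactions and three ATP-only reactions side by side. This is the essential change. A lone control could miss around half the background, which shows up in some runs and not others.
2. Put the same quantity of β-casein in every tube before digestion, and keep enrichment, measurement and search settings uniform. Run the ATP-only samples ahead of the rest.
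3. Give each residue a detection count for both conditions, using every peptide that spans it.
4. Retrieve peak areas across all six files, since an unidentified peptide may still be present. Scale them to β-casein and weigh each ratio against the spread of the replicates.
5. Accept residues found consistently with CK2 and absent without it. Mark those that seem raised above a control signal as possible until the areas confirm the rise. Withdraw the claim for unchanged residues, and show the controls throughout.
6. Test the key residues with radiolabelled ATP and alanine mutants against wild type, including protein-only and CK2-only reactions. Inactive CK2 would test for contaminating activity, and a no-ATP sample would reveal pre-existing phosphate.

She should also report coverage and examine any gaps independently, because acidic regions can hide real sites from mass spectrometry.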